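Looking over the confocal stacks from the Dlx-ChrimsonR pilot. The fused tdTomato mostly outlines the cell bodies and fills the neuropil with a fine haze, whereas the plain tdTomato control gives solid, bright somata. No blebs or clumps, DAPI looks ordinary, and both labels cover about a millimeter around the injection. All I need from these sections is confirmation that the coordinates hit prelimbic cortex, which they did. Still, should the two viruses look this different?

Yes, that's just how they should look.

- ChrimsonR is a membrane protein, so the fused tdTomato outlines somata and labels fine dendrites and axons. Those hold most of a neuron's membrane and blur into the haze you see.
- Plain tdTomato is soluble and fills the cytoplasm, so cell bodies look solid and bright.

With no blebs or clumps, ordinary DAPI and matching spread, nothing here suggests toxicity or an expression problem. The dimmer somata don't imply that fewer cells were transduced, either, since outlined cells are simply harder to pick out against labeled neuropil.

You've confirmed that the coordinates hit prelimbic cortex, so keep them and go ahead. Save a low-magnification image with DAPI from each brain now, and you'll have your targeting figure ready.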